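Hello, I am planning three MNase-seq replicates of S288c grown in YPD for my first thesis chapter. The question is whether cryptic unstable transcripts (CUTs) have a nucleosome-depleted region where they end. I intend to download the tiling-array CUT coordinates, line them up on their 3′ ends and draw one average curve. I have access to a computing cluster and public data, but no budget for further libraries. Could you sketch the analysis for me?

Your single curve should show a shallow dip, but most of it comes from about a fifth of that catalogue, the entries that rrp6Δ RNA-seq fails to recover. As a group they have comparable wild-type expression and gain little when Rrp6 is removed. My bet is that many aren't CUTs at all, though some could be real ones the calling misses. Here is how to separate them without buying anything.

1. Download the replicated, strand-specific S288c wild-type and rrp6Δ data from GSE74028.
2. Express coverage per ten million mapped reads, average replicates, and take (rrp6Δ + 1)/(wild type + 1) at each nucleotide.
3. Segment that ratio with a hidden Markov model. You can use one background state and nine identical CUT states in series, aimed at about twofold elevation or more.
4. Throw out calls caused by snRNAs, snoRNAs, rRNAs or genotype differences, plus catalogue entries overlapping them.
5. Join same-strand calls within 450 bp. Then discard those shorter than 100 nucleotides or with mean mutant coverage in the bottom third of nonzero values.
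6. Mark an entry confirmed if a call overlaps it by at least 25% of either one's length.
7. Draw confirmed and unconfirmed entries as separate curves in 500 bp windows around each end. This is the step your chapter depends on.
8. Compare the groups' coverage and fold change, to tell faint transcripts from unstabilised ones. Replot with independently mapped 3′ ends, and again without entries near gene ends, in case boundaries or neighbours make the difference.

Expect confirmed CUTs to keep their 5′ depletion and look flat at the 3′ end. It's tempting to credit Nrd1-Nab3-Sen1 termination, but that's only a hunch, as scattered ends could smear out a real dip. If your curve is flat, write “no well-defined 3′ depletion” and show the unconfirmed entries in their own panel.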